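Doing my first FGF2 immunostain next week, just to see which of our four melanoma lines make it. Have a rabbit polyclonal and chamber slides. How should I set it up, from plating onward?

I'd use indirect immunofluorescence on permeabilized cells, since much of the FGF2 stays in the cytoplasm and nucleus.

- Plate 10,000 to 20,000 cells per well in eight-well slides and grow for two days to about 70% confluence, without added FGF2.
- Give each line a concentration-matched rabbit IgG well and a secondary-only well. Include a positive control, such as human fibroblasts, if you can.
- Rinse with PBS, fix in 4% paraformaldehyde for 15 minutes, and wash three times.
- Permeabilize in 0.1% Triton X-100 for ten minutes, then block for an hour in 5% normal goat serum.
- Add primary overnight at 4°C in a humid box. Use the datasheet dilution, or try 1:100 and 1:400.
- Wash three times, then add fluorescent goat anti-rabbit at 1:500 for an hour in the dark.
- Wash again, stain with DAPI, remove the chambers and mount in antifade.

Image all four lines at identical settings, chosen on the brightest one, and compare each with its own IgG control. Look in brightfield too, because heavy melanin can dim fluorescence. It also resembles DAB, which is why I'd avoid a brown chromogen.

Most melanoma lines make FGF2, so four positives would be believable. Since polyclonals can cross-react, confirm with a western on lysates, looking for bands at about 18 to 24 kDa.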